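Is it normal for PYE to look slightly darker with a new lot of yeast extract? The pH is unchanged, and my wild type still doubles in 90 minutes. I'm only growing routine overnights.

Yes, that's normal. Yeast extract varies in color from lot to lot, and with the pH unchanged and a 90 minute doubling time, your medium is fine for overnights. Carry on using it, and jot down the lot number in case you later compare sensitive phenotypes across batches.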